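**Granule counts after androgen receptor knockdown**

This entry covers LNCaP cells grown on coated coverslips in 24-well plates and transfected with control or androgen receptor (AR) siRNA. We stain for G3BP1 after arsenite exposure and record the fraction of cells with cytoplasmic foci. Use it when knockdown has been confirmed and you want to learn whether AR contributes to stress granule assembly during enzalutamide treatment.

Foci appear once stress crosses a threshold, which enzalutamide lowers in AR-positive cells. Under this mild combined stress, AR knockdown slows their arrival, so counts depend on both dose and time.

1. Pretreat for 24 hours with 10 µM enzalutamide or vehicle to obtain sensitized and unsensitized cells.
2. Expose control transfectants to 0, 10, 20, 50 and 100 µM arsenite for 60 minutes. Include both pretreatments, because calibrating on vehicle alone overshoots.
3. Keep the lowest dose producing clear foci only in combination, typically 20 µM. This choice matters most, since exceeding about 100 µM erases the knockdown difference.
4. Compare knockdown with control under the combination at 30, 60 and 75 minutes. The earlier coverslips reveal the lag, and the last distinguishes delay from failure.
5. Include each treatment alone, and reduce arsenite if it induces foci unaided.
6. Reserve 500 µM for confirming that both groups can make granules.
7. Blot G3BP1, YTHDF3, YB-1 and CAPRIN1 to exclude loss of granule components.
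8. Confirm with another siRNA and adjust the times as needed, because these settings rest on one line and one siRNA.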